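How would you know if your tool had killed the cells you were studying? In cultured rat sensory neurons, a fragment that dislodges a Golgi scaffold protein works well briefly. Film for days and survival falls, possibly because the fragment builds up. Dying neurons grow no axons, so you overestimate the block on regrowth.

Or take adult mouse hypothalamic neurons stripped of an inhibitory receptor subunit. They become excitable, as intended, but can die over weeks, probably from that excitation. You then blame the animal's obesity on signalling in cells that are gone. Each time, injury has been given a more interesting name.

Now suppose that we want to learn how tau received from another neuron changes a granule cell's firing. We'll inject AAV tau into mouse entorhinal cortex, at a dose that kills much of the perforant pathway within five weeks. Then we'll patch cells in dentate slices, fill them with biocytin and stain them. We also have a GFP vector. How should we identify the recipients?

Once more we're measuring after the manipulation has turned destructive, when damage can supply the expected result. Tau is our fragment or deletion, and entorhinal neurons are the casualties. But here death may add a signal. Their terminals probably release vector, so we could be recording cells that overexpress tau and calling them recipients. Checking that the patched cell is healthy won't help.

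You couldn't deduce that route from the other cases, and it isn't proven, but it's a leading explanation. Showing that even abundant GFP vector stays confined gives transfer no advantage, because that same reporter can appear downstream when the pathway degenerates. So first co-inject GFP with toxic tau, against GFP alone at equal total particles. Then test for transgene RNA in situ, and for vector genomes in isolated granule cells, since bulk tissue includes incoming axons. Accept cells as likely recipients only if they contain tau without either nucleic acid.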